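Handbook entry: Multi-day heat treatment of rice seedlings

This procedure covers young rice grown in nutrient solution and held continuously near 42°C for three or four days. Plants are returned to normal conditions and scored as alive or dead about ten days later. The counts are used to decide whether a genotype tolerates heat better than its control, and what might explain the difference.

1. Heat every genotype at both about 65% and nearly 100% relative humidity. Drier air can fatally dehydrate shoots, so saturation can improve survival despite limiting evaporative cooling.

2. Replenish the solution daily, but do not assume this prevents drying. Transpiration can exceed uptake by submerged roots.

3. Compare the survival gap between genotypes at each humidity. Shrinkage near saturation implicates water retention, and any remainder suggests other protection.

4. Verify with leaf water content and leaf temperature, because the supporting evidence comes from a single cultivar background.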